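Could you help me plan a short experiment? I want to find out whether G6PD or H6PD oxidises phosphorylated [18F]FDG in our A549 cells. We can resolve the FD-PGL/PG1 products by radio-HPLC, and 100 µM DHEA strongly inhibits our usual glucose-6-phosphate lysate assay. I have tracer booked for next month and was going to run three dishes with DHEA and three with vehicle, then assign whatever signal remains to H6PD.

Build the experiment around knockdowns, because DHEA may leave you with more signal than you started with. Like G6PDi-1, it can boost uptake and FD-PGL/PG1 even where that product depends largely on G6PD.

1. Prepare control, G6PD and H6PD siRNA dishes. Blot for both proteins and label once they are depleted, at roughly three days.
2. Alongside these, give DHEA, G6PDi-1 or vehicle together with tracer. Label everything for one hour at 1 g/L glucose.
3. Extract with cold methanol and buffered saline (3:1). Divide the combined lactone and acid area by total peak area, and multiply by uptake per cell.
4. Repeat your lysate assay with FDG-6-phosphate beside glucose-6-phosphate, each with and without drug (30 mM substrate, 0.6 mM NADP+, 340 nm). Your present assay cannot predict which way the tracer will respond.

Credit an enzyme only when depleting it shrinks the peak. I would expect that for G6PD and hardly at all for H6PD, but reports conflict, so let your A549 knockdowns settle it.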